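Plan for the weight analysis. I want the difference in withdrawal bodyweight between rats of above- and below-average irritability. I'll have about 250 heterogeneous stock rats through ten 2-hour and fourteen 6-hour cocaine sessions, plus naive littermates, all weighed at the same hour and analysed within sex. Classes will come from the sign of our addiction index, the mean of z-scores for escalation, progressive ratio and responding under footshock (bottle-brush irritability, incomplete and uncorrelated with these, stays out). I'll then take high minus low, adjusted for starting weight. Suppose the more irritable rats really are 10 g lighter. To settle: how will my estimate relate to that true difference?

Let's write the target on the left of the board: mean weight of more irritable rats minus mean weight of less irritable rats, which we are told is minus 10 g. On the right we put what the plan computes: mean weight of rats with a positive addiction index minus that of rats with a negative one. These agree only if the two splits pick out much the same animals, or by coincidence.

Now we look at what goes into the index. It contains escalation, progressive ratio and responding under footshock. Irritability is left out, and because it is uncorrelated with each component, it is also uncorrelated with their mean. So when we draw our high and low boxes, each holds about half irritable rats. Each box's mean is pulled down by about 5 g, and subtracting one from the other cancels the effect.

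How much overlap would we need? If 75% of the high class and 25% of the low class were irritable, we would still recover only 5 g. Here we expect roughly 50% in both. Having 250 rats, working within sex and adjusting for starting weight all sharpen the estimate, but they sharpen a different comparison. High-index rats might well be lighter because they take more cocaine, and we could easily mistake that for the answer, although it would tell us nothing about irritability.

So we expect the true 10 g difference to contribute about zero to our estimate, leaving only whatever weight difference goes with addiction severity itself. To get the quantity we want, we should classify rats by their bottle-brush score, above or below the mean within sex, using the cocaine-exposed animals that have one. We then make the same adjusted comparison, after checking that the scored rats resemble the unscored ones in cohort and weight.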